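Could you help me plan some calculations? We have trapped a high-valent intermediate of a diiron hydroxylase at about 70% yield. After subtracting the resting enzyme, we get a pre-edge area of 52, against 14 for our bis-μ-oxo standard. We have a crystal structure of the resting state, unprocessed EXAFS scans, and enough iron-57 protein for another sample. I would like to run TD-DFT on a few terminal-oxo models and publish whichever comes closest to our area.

Widen the candidate set first. A closed core with short bridge bonds to one iron and long ones to the other can have roughly four times the calculated area of a symmetric one. An open model could therefore match your number and still be wrong.

1. Optimize open, symmetric closed, and distorted closed models by QM/MM, varying terminal protonation and hydrogen bonding.

2. Process the EXAFS now. Expect closed cores around 2.8–3.0 Å in Fe–Fe distance and open ones from 3.2 Å upward, but confirm those ranges with your models.

3. Spend the labeled protein on Mössbauer spectroscopy. Simulate each model with both calculated isomer shifts, good to about 0.1 mm/s, and your measured quadrupole splitting. The distortion that brightens a closed core also drives its shifts apart, so one narrow doublet counts against it. Two doublets leave either topology possible.

4. Calibrate TD-DFT on known complexes, then compare pre-edge shape, intensity-weighted energy, and area, allowing at least 10% on area.

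Publish an assignment only if one model satisfies everything. No agreement in area can substitute for steps 2 and 3.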